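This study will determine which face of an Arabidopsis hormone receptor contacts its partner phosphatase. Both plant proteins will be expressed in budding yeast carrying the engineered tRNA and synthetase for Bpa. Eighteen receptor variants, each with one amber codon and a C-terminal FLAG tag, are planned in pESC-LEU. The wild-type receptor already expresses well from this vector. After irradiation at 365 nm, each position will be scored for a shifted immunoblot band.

Scoring this panel on the stock vector could label real contacts as negative. The LEU2 region of pESC-LEU contains a leucine tRNA gene reported to greatly lower Bpa incorporation. Good wild-type expression cannot reveal this, because that construct has no amber codon to decode.

Only variants built on a repaired backbone will enter the analysis. We will locate the gene, which begins 463 nucleotides upstream of the LEU2 start codon, verify that its HpaI and SfoI sites are unique, excise the intervening segment, and religate. Acceptance requires a sequenced junction and growth without leucine.

Pilot variants will be grown with and without 0.5 mM Bpa. Substantial full-length receptor without Bpa will be flagged as readthrough. Because the reported interference has no stated magnitude, one variant will also be compared across stock and repaired vectors.

A contact will be called when a shift requires both Bpa and light. Negative positions will be interpreted only after a known contact succeeds, and will not exclude proximity beyond Bpa's reach of about 3 angstroms.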